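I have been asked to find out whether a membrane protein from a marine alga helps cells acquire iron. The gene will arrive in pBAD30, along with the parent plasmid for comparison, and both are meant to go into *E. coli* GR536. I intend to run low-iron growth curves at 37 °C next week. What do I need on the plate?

The pairing of GR536 with empty pBAD30 catches my eye. This host harbours ϕ80, and the empty plasmid promotes lysis that even irrelevant inserts can ease. My algal gene could therefore look helpful while doing nothing for iron supply.

My baselines will instead be untransformed GR536 and pBAD30 carrying an unrelated gene, which may still lyse a little. I will grow both beside the candidate, without antibiotic, with scarce and plentiful iron. I will call it rescue only if the candidate beats both and that advantage is specific to iron shortage.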